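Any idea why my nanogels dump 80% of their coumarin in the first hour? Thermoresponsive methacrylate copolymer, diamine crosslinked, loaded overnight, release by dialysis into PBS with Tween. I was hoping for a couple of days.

Most likely the coumarin is only weakly held. A small molecule diffuses out of a nanogel almost instantly, so release over days needs strong affinity or a covalent link. First, dialyse free coumarin under identical conditions. If the curves match, you are mostly measuring the membrane. Then check these causes in order.

1. The gel may be too hydrated. Diamine crosslinking can leave charged groups that raise the transition temperature, so run DLS against temperature in PBS. If collapse is incomplete at your release temperature, add a hydrophobic comonomer such as butyl methacrylate, starting near 10 to 20 mol%. Prewarm the medium too.

2. Much of the dye may never have been inside. Spin-filter a freshly loaded sample while warm and assay the filtrate, with a dye-only control for filter binding. If much is free, load at 1 to 2 wt%, heat through the transition and purify warm.

3. Tween may be extracting it, especially if it is inside the bag. Repeat the spin test with and without Tween, and use only enough to keep released dye dissolved.

More crosslinker is unlikely to help, because the mesh will remain larger than the dye. If coumarin is just a model cargo, the much more hydrophobic coumarin 6 should stay longer. Otherwise, attach a derivative through a hydrolysable ester, or move to PLGA particles.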